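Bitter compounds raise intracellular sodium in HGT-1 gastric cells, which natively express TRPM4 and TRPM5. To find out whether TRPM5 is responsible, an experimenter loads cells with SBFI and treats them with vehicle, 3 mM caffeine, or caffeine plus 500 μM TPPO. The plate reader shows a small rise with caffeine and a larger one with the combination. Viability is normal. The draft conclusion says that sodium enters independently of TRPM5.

No wells received TPPO alone, although at this concentration it raises the sodium signal in these cells by itself.

**1. Does the larger rise exclude TRPM5?**

It does not. Expect TPPO alone to add about as much signal as caffeine, and the pair to give roughly double, even though silencing TRPM5 removes most of caffeine's effect. Healthy cells are no safeguard. The mechanism is unproven, and lower doses may behave differently, which a blocker-only titration would show.

**2. Would another inhibitor settle the matter?**

The familiar alternatives have their own faults. Nicotine lowers resting sodium, which can pass for TRPM5 block. The TRPM4 inhibitor 9-phenanthrol overlaps SBFI's spectrum and washes out incompletely.

**3. What should the main experiment be?**

Knock down each channel separately, include mock and non-targeting controls, and confirm by qPCR. Give every group vehicle and caffeine, using six wells per condition in at least four independent experiments. From the 30-minute ratios, calculate response = R(caffeine)/R(vehicle) − 1, then inhibition = 1 − response(knockdown)/response(control). Reproducible inhibition supports that channel's involvement.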